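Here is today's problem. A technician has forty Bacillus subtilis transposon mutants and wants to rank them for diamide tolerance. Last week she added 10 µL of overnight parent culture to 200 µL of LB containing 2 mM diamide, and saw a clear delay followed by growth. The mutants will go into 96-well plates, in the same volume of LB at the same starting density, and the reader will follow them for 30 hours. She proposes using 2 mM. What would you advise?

You may remember that a diamide dose can travel badly. The trouble comes when you take it from broth to agar and ask single cells to make colonies. A population in liquid probably clears the compound together, while an isolated cell keeps getting more by diffusion. In that setting you might need around a tenth as much, and you would titrate carefully.

Now look at where her cells will be. Her plates hold liquid, with the medium, volume and density she has already tested. Her calibration applies directly, so tell her to go ahead at 2 mM.

She should use fresh diamide and put at least three parental wells on each plate. For every well, she records how long it takes to reach an OD600 of 0.5. She then divides each mutant's time by the parental mean, and the smallest ratios go to the top. Those more than one parental standard deviation ahead deserve following up as clean deletions at several doses. For this first ranking, the concentration she has is the right one.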